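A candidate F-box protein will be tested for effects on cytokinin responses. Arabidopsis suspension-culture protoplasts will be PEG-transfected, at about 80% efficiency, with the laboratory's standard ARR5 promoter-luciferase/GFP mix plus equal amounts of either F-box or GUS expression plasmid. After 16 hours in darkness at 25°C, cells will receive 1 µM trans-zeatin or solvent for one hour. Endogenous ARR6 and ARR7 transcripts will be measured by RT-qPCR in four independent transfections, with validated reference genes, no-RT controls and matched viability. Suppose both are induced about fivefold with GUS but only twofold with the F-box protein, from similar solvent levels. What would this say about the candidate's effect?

A fall from fivefold to twofold induction suggests weaker cytokinin signaling, provided both sets of protoplasts are otherwise comparable when the hormone arrives. The sixteen hours of expression offer an opportunity for feedback, since type-A response regulators inhibit the pathway that induces them. However, the ARR5 construct supplies only a promoter driving a reporter, so no extra ARR5 protein accumulates. Any competition for transcription factors by that promoter is shared with the GUS control.

The candidate might instead activate the pathway overnight and leave the cells desensitized by morning. That would be expected to raise ARR6 and ARR7 in the solvent samples, whereas their levels are similar. The same observation excludes an inflated denominator as the source of the smaller ratio. General deterioration in darkness is also a poor explanation, given matched viability, validated reference genes and a control that still responds well.

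The treatment itself is short enough to capture a largely primary transcriptional response. Substantial exhaustion of 1 µM trans-zeatin within an hour is unlikely, and secondary changes in growth have little time to develop. One sampling point cannot separate a delayed response from a lower peak, but either amounts to reduced early induction.

Untransfected cells matter because endogenous transcripts are measured across the whole population. If a fifth of the cells respond fivefold and the remainder stay at baseline, the mixture gives about 1.8-fold induction. Incomplete transfection therefore tends to understate the inhibition, and the observed value is compatible with a strong block in expressing cells, although these approximate figures cannot establish a complete one.

The result would support, with good confidence, the reading that the overexpressed F-box protein acts negatively on the early transcriptional response to cytokinin in these protoplasts. Agreement between two endogenous targets across four independent transfections is adequate for that claim. The protein's substrate and its role at native abundance are separate questions, and the experiment can proceed as designed without further controls.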